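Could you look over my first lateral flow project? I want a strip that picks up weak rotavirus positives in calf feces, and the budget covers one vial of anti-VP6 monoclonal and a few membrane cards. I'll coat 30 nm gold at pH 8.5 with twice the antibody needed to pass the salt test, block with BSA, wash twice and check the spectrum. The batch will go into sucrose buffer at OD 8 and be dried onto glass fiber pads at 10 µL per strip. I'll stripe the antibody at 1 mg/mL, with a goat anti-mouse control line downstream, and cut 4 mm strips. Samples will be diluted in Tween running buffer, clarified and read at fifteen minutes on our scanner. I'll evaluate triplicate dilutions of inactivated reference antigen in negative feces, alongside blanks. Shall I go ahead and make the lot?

Using one monoclonal on both sides of a sandwich often fails, but VP6 is a trimer repeated many times on the virus particle, so your choice is reasonable. Dilution, Tween and clarification should handle most flow problems, and your negative feces will reveal nonspecific lines.

For a weak positive to appear, though, the antibody must still bind VP6 after adsorption and drying, and the antigen must reach the test line with some epitopes uncovered. Nothing you check before making the lot establishes either. The salt test and spectrum show that the gold is stable, and the anti-mouse line will capture conjugate even if it no longer recognizes rotavirus.

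The uncovered epitopes concern me most. Ten microliters at OD 8 is roughly ten billion gold particles, all competing for the same epitope as your test line. Two washes should remove most free antibody, but the conjugate itself could cover scarce antigen before it arrives, especially free trimers and small fragments. You would then see a strong control line and lose the very samples you care about. Results on this are mixed across labs, with some finding that more conjugate helps. Intact particles are more forgiving, and your loading may prove fine, but I cannot tell that from the recipe. Once the whole vial is on gold and membrane, you have little room to adjust.

Hold off on the full lot, and first conjugate a small aliquot and stripe part of one card. Dry pads with 10 µL at OD 2, 4 and 8, then run them against blanks, a moderate positive and antigen near your desired detection limit, all in negative feces. Make the lot at whichever loading best separates the weak positive from the blank at fifteen minutes. If none detects even the moderate positive, you will still have most of your antibody to find out why.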